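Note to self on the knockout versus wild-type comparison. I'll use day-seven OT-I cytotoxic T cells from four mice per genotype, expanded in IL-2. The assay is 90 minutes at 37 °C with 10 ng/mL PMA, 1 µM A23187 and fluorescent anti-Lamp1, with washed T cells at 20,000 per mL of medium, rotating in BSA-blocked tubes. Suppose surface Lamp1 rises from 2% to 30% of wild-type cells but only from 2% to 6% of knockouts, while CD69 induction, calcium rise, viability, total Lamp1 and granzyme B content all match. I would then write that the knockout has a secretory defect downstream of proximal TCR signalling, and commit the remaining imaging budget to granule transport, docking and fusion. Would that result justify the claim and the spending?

The induced response would be 28 percentage points in wild type and 4 in the knockout, a sevenfold difference. PMA and A23187 bypass the receptor and its proximal kinases, so the inference holds unless something else in the tube could produce that gap.

A23187 does more than admit calcium. It also carries magnesium and can disturb mitochondria, so a metabolically fragile knockout might fail through toxicity. Matched viability and CD69 induction, which requires transcription, translation and delivery to the surface, argue strongly against that. The ionophore is also fluorescent under ultraviolet excitation, but that background would be common to both genotypes. BSA and any serum can bind both stimulants, yet the tubes are treated alike, and the matched calcium and CD69 responses show that both drugs reached the cells.

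PMA also activates integrins, and OT-I cells can present peptide to one another, so differences in adhesion or mutual attack could in principle alter degranulation. Here the cells are washed, dilute, rotating in blocked tubes and given no antigen, which leaves little opportunity for either. IL-2 shapes effector differentiation as well as expansion, but equal granzyme B and total Lamp1 make poorly armed knockouts an unlikely explanation.

The antibody is present throughout, so it labels Lamp1 even when exposure is brief, and faster retrieval would not readily hide secretion. Internalised dye can be quenched by acid, but nothing stated suggests a genotype difference large enough to explain the gap. Lamp1 could be present in normal amounts on improperly matured granules, but that would still be a fault in the secretory pathway, and one that granule imaging is suited to reveal.

None of these alternatives accounts well for the whole pattern. Provided the difference holds across the four mice per genotype, the result would justify the claim with high confidence. The wording neither excludes an additional proximal defect nor specifies which secretory step fails, and finding that step is the purpose of the imaging. The claim should be written as proposed and the budget committed to granule transport, docking and fusion.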